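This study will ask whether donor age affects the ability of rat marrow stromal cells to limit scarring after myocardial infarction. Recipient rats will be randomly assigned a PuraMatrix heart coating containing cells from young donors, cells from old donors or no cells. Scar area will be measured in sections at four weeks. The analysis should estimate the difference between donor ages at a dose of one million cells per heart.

**Delivery requirement.** Interpreting scar differences requires that live cells reach the heart and remain there, so all groups will receive unneutralized gel. NaOH treatment increases death within ten minutes in rat fetal membrane stromal cells, and marrow cells cannot be presumed safe. The sonicated, centrifuged neutral alternative preserves cells briefly but is almost entirely lost from a beating heart within an hour. Either failure could hide an age effect. Acidic gel sustains marrow cells for an hour and stays on rat hearts.

**Preparation.** Each dose will contain 26 µL of sonicated 2.5% stock, 14 µL of 57% (w/v) sucrose and 40 µL of Hanks' balanced salt solution, with or without cells. The salt solution will be mixed in gently after the heart is exposed, and the 0.8% gel applied dropwise straight away. Mixing and application times will be recorded.

**Analysis.** Blinded readers will express scar area as a percentage of the left ventricle. The model will include treatment group and account for recipients sharing a donor. We will base our conclusion on the old-versus-young difference and its 95% confidence interval, with acidic gel alone as the reference for benefit.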